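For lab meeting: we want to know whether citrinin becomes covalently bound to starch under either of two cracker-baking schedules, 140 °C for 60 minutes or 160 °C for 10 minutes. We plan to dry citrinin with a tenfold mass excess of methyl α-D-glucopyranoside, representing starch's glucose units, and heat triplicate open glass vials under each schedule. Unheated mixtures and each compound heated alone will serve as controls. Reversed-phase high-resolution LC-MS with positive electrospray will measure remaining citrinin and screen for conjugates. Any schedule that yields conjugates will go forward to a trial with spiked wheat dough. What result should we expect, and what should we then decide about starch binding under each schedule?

We can start with the chemistry. Citrinin has a carboxylic acid and an electrophilic quinone methide, so reaction with sugar hydroxyls is plausible, in competition with decarboxylation and other degradation. The methyl glucoside sensibly blocks the anomeric position, as in starch. Our controls and accurate masses should distinguish conjugates from ordinary breakdown products, and retention times should expose adducts formed in the electrospray source. Citrinin loss alone would not demonstrate binding.

Now we need to picture the contents of the vial. Methyl α-D-glucopyranoside crystallizes readily and melts, from memory, at around 165 to 170 °C, while citrinin melts with decomposition somewhat higher. Both schedules fall below those temperatures, so we may be heating separate crystals with little molecular contact. The mixture could soften or retain amorphous material, particularly at 160 °C, but then a difference between schedules could simply reflect which one liquefied our model.

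Dough behaves differently. It starts wet, its starch has amorphous regions that become mobile with water and heat, and citrinin can diffuse among the chains before the cracker dries. Water also changes citrinin's degradation and holds the interior below oven temperature for part of the bake. The dough trial would catch a misleading positive from the vials, but a misleading negative would eliminate a schedule without its ever being tested.

We should therefore expect some degradation and possibly small amounts of conjugate, more plausibly at 160 °C if the mixture softens, although the longer time at 140 °C makes that ranking uncertain. Neither outcome would establish or exclude starch binding, and the false-negative risk is too large to use the vials as a gate. We should take both schedules into spiked dough and look for conjugates after enzymatic starch digestion, against unbaked spiked dough, using any vial products only to guide the mass search.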